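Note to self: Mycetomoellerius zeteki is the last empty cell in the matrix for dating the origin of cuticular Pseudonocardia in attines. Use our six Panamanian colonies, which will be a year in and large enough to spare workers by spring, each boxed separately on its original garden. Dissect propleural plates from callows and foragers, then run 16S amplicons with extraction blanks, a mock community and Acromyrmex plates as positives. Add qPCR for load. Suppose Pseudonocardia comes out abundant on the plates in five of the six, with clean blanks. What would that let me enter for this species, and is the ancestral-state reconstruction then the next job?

Abundant Pseudonocardia in five colonies, with clean blanks and a sensible mock community, would be hard to blame on reagents or misclassification. High qPCR loads would also argue against a little spillover from the Acromyrmex positives, and dissection places the signal on the relevant cuticle. The result would show that these workers carry the bacterium after a year in captivity.

The matrix, though, needs the state of the species in nature. The same result could arise if the colonies picked up Pseudonocardia in the laboratory, particularly if Acromyrmex or other attines share their room, forceps or food supply. Separate boxes and original gardens reduce that risk without excluding a year of transfer through handling. Positive callows do not settle it, because nestmates can pass on a recently acquired strain. Nor does five out of six, since all six share the same husbandry. Short 16S amplicons are generally too conserved to distinguish a native strain from a neighbour's.

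An empty result would have the corresponding weakness. Working positives would largely exclude technical failure, but a native symbiont could have dwindled on laboratory diet and in laboratory conditions. Either way, captivity could determine the entry, and a wrong tip could shift the inferred gains and losses. Natural carriage is quite plausible in this part of the attine tree, but that expectation cannot serve as an observation in the reconstruction meant to test it.

So the spring result would let me record “present in laboratory colonies”, with the species cell still unknown. The next job is to run the same plate assay on workers preserved at collection, using ethanol vouchers from these six nests if they exist, or otherwise workers from several Panamanian nests preserved on the spot. That need not wait for spring. If they carry abundant Pseudonocardia, I enter present and run the reconstruction. If well-preserved field workers lack it while the captive ones carry it, I treat laboratory acquisition or enrichment as likely and run the reconstruction with this tip unknown.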